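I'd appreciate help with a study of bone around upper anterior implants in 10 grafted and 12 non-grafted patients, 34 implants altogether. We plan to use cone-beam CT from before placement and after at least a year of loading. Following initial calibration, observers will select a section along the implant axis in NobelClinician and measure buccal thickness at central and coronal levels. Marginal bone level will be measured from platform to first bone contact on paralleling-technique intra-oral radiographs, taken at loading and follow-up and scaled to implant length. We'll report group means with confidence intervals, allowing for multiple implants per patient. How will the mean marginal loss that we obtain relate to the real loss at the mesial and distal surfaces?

A paralleling radiograph shows the mesial and distal bone in profile against a sharply defined platform, and scaling to implant length corrects magnification. Choosing the first bone contact takes judgement, so readings may differ by roughly a few tenths of a millimetre. However, with calibrated observers those errors fall in both directions and largely average out over 34 implants, while a reader's consistent habit cancels when the same person measures both visits. The remaining scatter will be reflected in your confidence intervals.

Your mean should therefore be a good estimate of the real mesial and distal loss between loading and follow-up in each group, probably within roughly 0.1 to 0.3 mm.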